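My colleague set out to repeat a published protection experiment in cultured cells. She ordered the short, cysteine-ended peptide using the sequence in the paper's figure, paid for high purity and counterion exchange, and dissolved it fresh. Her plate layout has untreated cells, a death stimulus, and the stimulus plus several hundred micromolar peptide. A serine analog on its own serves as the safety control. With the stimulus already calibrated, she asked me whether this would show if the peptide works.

Her preparation was careful, but she never established that she had bought the published compound. Figures often leave out N-acetylation and C-amidation, and an unspecified order usually arrives with free ends. For a peptide with terminal cysteines, that can turn protection into severe damage, which extra purification would not fix.

She should set her certificate beside the paper's methods. If hers reads H- and -OH, she should anticipate toxicity at this dose and reorder both peptides with Ac- and -NH2.

Her layout would also disguise the problem as failed rescue. The serine analog lacks thiols and can be harmless while the real peptide kills. She needs the cysteine peptide alone, from about 10 to 600 μM, under her assay conditions. Because the warning rests on little evidence, her existing batch is worth running beside the capped one.

She should calculate 100 × (treated − blank)/(untreated − blank) and retain doses scoring about 90% or higher. She can then test reduced, capped peptide against the stimulus, with matched reductant controls, reading both ATP and dye exclusion.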